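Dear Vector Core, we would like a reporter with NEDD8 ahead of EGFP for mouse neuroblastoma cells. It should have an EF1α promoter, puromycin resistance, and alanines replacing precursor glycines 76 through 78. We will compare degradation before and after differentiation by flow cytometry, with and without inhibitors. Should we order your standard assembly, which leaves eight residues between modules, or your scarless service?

Thank you for the request. Most people worry that proteases will cut NEDD8 off, but your three substitutions prevent most of that processing.

We would look instead at how much room the signal-producing domain is given. When a fluorescent protein is butted against another fold, it may remain intact yet emit very little, probably because folding or chromophore maturation goes wrong. Changes in its quantity then largely escape optical detection.

Scarless assembly would put you in that position, since NEDD8 directly on EGFP's N-terminus is nearly dark in mammalian cells. Inhibitors would raise the protein with little response on the cytometer, and you could overlook a real change with differentiation.

Please order the standard assembly. A gap of eight residues can bring back the fluorescence while the protein stays short-lived. That is established for just one spacer and cell line, so test ours in both of your cell states. Apply the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours, and divide the rise in mean fluorescence by the rise in GFP band intensity. Include a known bright, destabilized GFP on the same blot. Should ours prove severalfold dimmer, ask us for a different spacer.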